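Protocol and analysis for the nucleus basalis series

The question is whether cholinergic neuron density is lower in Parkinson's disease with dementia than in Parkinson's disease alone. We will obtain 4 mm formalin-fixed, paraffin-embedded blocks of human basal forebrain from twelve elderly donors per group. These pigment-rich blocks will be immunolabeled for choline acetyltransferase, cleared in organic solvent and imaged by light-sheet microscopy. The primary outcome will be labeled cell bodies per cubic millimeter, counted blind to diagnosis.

The conventional approach would be to stain and then reduce lipofuscin fluorescence with copper sulfate, as on slides. We will not default to it, because in thick archival human blocks prepared for solvent clearing it suppresses specific signal. Dim neurons would then be scored as lost. Copper applied ahead of labeling largely clears the background while preserving that signal.

Bleached, washed blocks will therefore receive 10 mM copper sulfate in 50 mM ammonium acetate (pH 5) for three hours, at room temperature and 50 rpm, protected from light. Two one-hour PBS washes and an overnight wash will precede retrieval, permeabilization, blocking and labeling.

As findings are not uniform across laboratories, a pilot on matched surplus tissue will compare copper before staining, copper after staining and no copper. Cell signal and pigment background will be measured at the surface and center under identical acquisition settings. We expect pretreatment to give the highest contrast. On that result, we will apply it to all 24 blocks and compare groups using one density per donor.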